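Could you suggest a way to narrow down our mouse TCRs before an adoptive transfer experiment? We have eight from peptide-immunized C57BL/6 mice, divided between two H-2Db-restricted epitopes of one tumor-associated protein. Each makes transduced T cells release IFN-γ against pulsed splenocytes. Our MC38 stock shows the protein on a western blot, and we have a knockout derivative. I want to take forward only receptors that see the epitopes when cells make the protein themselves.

Most people would compare MC38 with its knockout and keep whatever responds. A specific response there is useful, but silence could wrongly eliminate every receptor against one epitope. A western blot does not show how much of each peptide reaches the surface, and pulsing skips processing altogether.

Build a broader panel before you screen. Alongside MC38 and the knockout, prepare MC38 overexpressing the full-length protein. Then express the same construct in an unrelated H-2Db-positive line, such as EL4, with an antigen-negative counterpart. Verify both epitope sequences and surface H-2Db. Varying antigen abundance as well as background is the most important part of the plan.

Plate effectors at ratios from 1:1 to 1:50, based on cells carrying the introduced TCR. Read IFN-γ and target survival, using a pilot to choose an endpoint before the targets overgrow.

Interpret the two epitopes independently. A line earns the right to exclude a receptor only after another receptor with the same specificity has recognized it antigen-specifically. Remove those failures, along with anything responding to antigen-negative cells. If an entire group fails everywhere despite good peptide sensitivity, push expression higher and try a third background.

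Next, rank the remaining receptors within each group by peptide titration and by function in purified, transduced CD4 cells, which reveals coreceptor independence. Do not rank by multimer brightness. Confirm your favorites on the unmodified tumor you intend to treat, since a transfectant shows only that processing is possible.

This advice comes from sparse evidence on the hepatitis B epitope S172, and your protein may behave differently. If the lines disagree, vary antigen dose within MC38, then compare MC38 and EL4 at similar antigen and H-2Db levels. That will help separate an abundance effect from a background effect.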